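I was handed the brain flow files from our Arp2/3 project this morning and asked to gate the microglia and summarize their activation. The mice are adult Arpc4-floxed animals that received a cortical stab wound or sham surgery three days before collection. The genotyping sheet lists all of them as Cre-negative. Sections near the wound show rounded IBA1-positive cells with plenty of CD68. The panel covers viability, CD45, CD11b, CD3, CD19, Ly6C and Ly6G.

Reactive microglia can occupy different places on a CD11b/CD45 plot depending on what made them reactive. When Arp2/3 is lost during development, they can stay CD45-low while some lose enough CD11b to fall out of the standard gate. That would require an actual deletion. These animals have no Cre, so their floxed gene is intact, and the rounded cells are responding to a wound. I have an ordinary injury experiment, and the usual analysis applies.

I will take live singlets, remove cells positive for CD3, CD19, Ly6C or Ly6G, and gate CD11b-positive cells with low to intermediate CD45. Injury often raises microglial CD45, so I will leave room above the sham population. I will report the CD45-high cells separately, bearing in mind that infiltrating macrophages can overlap with reactive microglia.

For each mouse, I will tabulate microglial frequency and median CD45 and CD11b, then compare wounded with sham animals. There is no reason to plan a separate CD11b-low gate, so I am starting from our standard injury template.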